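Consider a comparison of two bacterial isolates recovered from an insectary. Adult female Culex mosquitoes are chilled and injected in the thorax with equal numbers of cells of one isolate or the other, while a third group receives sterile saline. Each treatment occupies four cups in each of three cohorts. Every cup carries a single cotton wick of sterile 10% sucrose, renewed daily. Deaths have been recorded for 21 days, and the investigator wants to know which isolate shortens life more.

A survival curve records deaths from every cause that a treatment brings with it. When a dense bacterial suspension in sugar is an adult mosquito's only drink, those causes include a lack of clean water. The penalty can differ between strains and make a mild one look harmful. Such experiments need a separate water feeder, with matched cups lacking it for comparison.

Here, however, the bacteria entered by needle, and every wick holds sterile sucrose. That solution supplies clean water to infected and control insects alike. No mosquito has to swallow a suspension in order to drink, so additional water groups are unnecessary and the standard analysis applies.

1. Enter one row for each mosquito, giving its treatment, cup, cohort and day of death. Censor escapees when they were last seen and survivors at day 21.
2. Apply any rule set in advance for immediate injection deaths equally to all groups, and state how many insects it removes.
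3. Draw Kaplan-Meier curves for each treatment, first by cohort and then combined. Inspect the saline group, which shows the mortality that accompanies chilling, wounding and housing.
4. Read each median as the first day on which estimated survival falls to one half or below. If that never happens, report that the median was not reached.
5. Fit a Cox model with treatment as the predictor, stratified by cohort and with a random effect for cup, because cupmates share their surroundings.
6. Check that the hazards are roughly proportional. If they clearly are not, compare restricted mean survival through day 21.
7. Report the contrast between the isolates, and between each isolate and saline, with confidence intervals.

A difference between the isolates can then be read in the ordinary way, as a difference in the harm they cause after injection at this dose.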